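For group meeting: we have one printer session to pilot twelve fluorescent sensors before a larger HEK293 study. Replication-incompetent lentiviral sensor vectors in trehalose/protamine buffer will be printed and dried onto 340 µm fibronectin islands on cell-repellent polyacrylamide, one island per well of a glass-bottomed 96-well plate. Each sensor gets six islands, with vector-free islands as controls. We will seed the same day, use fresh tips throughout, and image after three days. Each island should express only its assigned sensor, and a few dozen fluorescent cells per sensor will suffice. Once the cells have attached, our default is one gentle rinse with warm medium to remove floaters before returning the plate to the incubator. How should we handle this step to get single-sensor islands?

I need to work out whether any vector can reach an island assigned to a different sensor. At printing, fresh tips remove the obvious route for carryover, so each well starts with one vector dried onto one island.

When I add cells, the trehalose dissolves and some particles will lift into the medium. On a shared slide they could infect neighbouring islands, and the timing and thoroughness of washing would matter. Here the well walls confine them, and the only island they can reach is their own. Transduced cells cannot make new virus, because the vectors are replication-incompetent. Several particles entering one cell would change its brightness, but they would all encode the same sensor.

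Floaters might pick up vector and settle again. The polyacrylamide discourages attachment elsewhere, and any that land on the island carry the correct sensor. The rinse itself could move virus or cells between wells on a reused tip, but fresh tips cover that too. The vector-free islands will give me a check on stray transfer.

Could rinsing cost me too much signal? It removes free virus, but that has already been diluted into the whole well, while vector retained on the island sits directly under the attached cells. A 340 µm island covers about 0.09 mm², enough for roughly 100–200 HEK293 cells. Six give me around 600–1,200 per sensor, so a few dozen positives requires only about 3–6% to be fluorescent. I haven't measured infectivity after drying, but trehalose and same-day seeding favour it, and finding that out is part of the pilot. Three days should allow expression.

HEK293 cells do detach under forceful pipetting, so extra washes would risk my small islands without improving sensor identity. Skipping the rinse would leave floaters to clump and obscure imaging.

I'll keep the default: one gentle rinse with warm medium after attachment, with fresh tips as planned, and then back into the incubator.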